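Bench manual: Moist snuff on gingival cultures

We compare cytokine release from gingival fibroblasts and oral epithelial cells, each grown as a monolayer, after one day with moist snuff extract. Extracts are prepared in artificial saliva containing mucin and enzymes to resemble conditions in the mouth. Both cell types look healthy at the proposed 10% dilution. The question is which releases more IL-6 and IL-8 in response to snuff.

Artificial saliva can shift cytokines in fully viable cells. This recipe can raise both markers in fibroblasts, yet raise IL-8 and lower IL-6 in epithelium. Even salts alone can lift epithelial IL-8 roughly 15-fold. Medium controls could therefore suggest a false difference in snuff sensitivity.

1. Give both cell types 0, 1, 2.5, 5, 10 and 20% blank saliva, since their backgrounds differ.
2. Read supernatants undiluted, 1:5 and 1:25 to avoid ELISA saturation.
3. Divide blank by medium for each cytokine. Keep the highest percentage inside a preset tolerance drawn from control variability, because background can mask responses.
4. If none qualifies, extract in medium or use full-thickness tissue, where vehicle effects appear smaller. Check tissue with 20–100% apical saliva, buffer and air controls.
5. Keep saliva constant across doses and divide extract by matched blank to isolate snuff's contribution. Report concentrations and vehicle effects too.
6. Verify a known inflammatory stimulus in that vehicle and repeat across donors, because evidence for these patterns is sparse.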